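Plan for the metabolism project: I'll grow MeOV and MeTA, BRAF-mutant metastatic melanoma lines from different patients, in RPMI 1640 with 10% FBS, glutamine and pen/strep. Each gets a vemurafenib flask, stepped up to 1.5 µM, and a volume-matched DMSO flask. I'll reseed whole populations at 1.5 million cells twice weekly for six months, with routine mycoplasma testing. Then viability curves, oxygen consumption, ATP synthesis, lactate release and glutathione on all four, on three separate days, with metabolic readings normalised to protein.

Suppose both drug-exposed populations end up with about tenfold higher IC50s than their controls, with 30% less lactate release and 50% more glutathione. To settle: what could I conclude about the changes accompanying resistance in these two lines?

Six months means about fifty passages, so I first ask whether the resistant cultures could have become a different line. To explain both results, resistant intruders would have to take over both drug flasks, or one newly resistant population would have to invade the other. That is possible, but BRAF-mutant melanoma readily acquires resistance under stepped vemurafenib, and a tenfold shift is ordinary. Nothing here points to replacement, and an endpoint STR profile would confirm identity cheaply.

I also wonder about drug present during measurement, since BRAF inhibition itself can lower glycolysis by an amount comparable to this lactate change. Cells growing steadily in 1.5 µM have usually restored much of their signalling, so I would expect a smaller direct effect in them. Measuring both populations with and without drug would show whether the change persists, which refines its explanation without undoing the association.

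The parallel DMSO flasks account for solvent, medium and time in culture, while protein normalisation accounts for differing amounts of cell material.

I would conclude that both lines acquired about tenfold resistance, accompanied by lower lactate release and a larger glutathione pool per unit protein under these conditions. That is consistent with reduced glycolytic output and greater antioxidant capacity, and the oxygen consumption and ATP results will show whether respiration also changed. These are population-level associations in two patient backgrounds, and showing that either change causes resistance would take an intervention, such as depleting glutathione and repeating the viability curves.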